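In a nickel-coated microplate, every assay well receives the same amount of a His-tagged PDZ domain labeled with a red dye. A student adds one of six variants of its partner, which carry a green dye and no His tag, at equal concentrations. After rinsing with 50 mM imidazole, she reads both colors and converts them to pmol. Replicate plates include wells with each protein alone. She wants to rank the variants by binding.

**What produces the two readings?** Each measures protein left after rinsing. Imidazole removes some PDZ domain, and partner binding may reduce that loss.

**Why might green divided by red mislead?** A good binder can raise both signals, making the variants look too similar.

**How should she rank them?** She should subtract each variant's partner-only well from its green value, divide by the equivalent wild-type difference, and graph red separately. Dividing by red is justified only if replicates show that it stays at the PDZ-only level whichever partner is added.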